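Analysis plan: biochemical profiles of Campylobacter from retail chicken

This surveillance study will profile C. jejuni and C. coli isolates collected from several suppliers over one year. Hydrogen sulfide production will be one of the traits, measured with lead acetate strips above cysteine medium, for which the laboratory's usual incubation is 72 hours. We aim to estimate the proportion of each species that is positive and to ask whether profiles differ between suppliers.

A negative at 72 hours will be treated as provisional. In C. fetus subsp. venerealis, this test misses some biovar intermedius isolates at that time, and most of them turn positive by five days. We do not know that poultry species do the same. If they do, an apparent difference between suppliers could reflect how quickly strips darken, so the following check is built in.

1. Each isolate will be identified by species-specific PCR before its strip is interpreted.
2. Every batch will include uninoculated medium, a known producer and a known nonproducer, all incubated for five days. Darkening in either negative control, or none in the positive, will put the batch on hold while purity and reagents are checked.
3. All strips will be scored at 72 hours. Every negative vial will go back under the same conditions and be scored on day five, by a reader unaware of its supplier.
4. Isolates will be classed as positive by day three, positive only by day five, or not detected by day five.
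5. For each species, the late fraction will be the number positive only at the second reading divided by the total positive by day five. It will be given with a confidence interval, and no correction factor will be borrowed from cattle isolates.
6. Persistent negatives will not be described as lacking the relevant genes, since intermedius can stay negative with an intact L-cysteine transporter. In subsp. venerealis confirmed by nahE and ISCfe1, transporter PCR resolves the genotype, with 714 bp indicating intermedius and 310 bp venerealis. Those sizes belong to C. fetus and will not be applied to our isolates.

The primary comparison of suppliers will use the five-day result, with the 72-hour result tabulated beside it for continuity with the laboratory's routine records.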